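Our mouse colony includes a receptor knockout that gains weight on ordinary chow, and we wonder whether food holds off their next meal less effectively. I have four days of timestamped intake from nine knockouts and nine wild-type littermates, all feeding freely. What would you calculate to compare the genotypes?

Regress each intermeal interval on estimated fullness at its start. Dividing by meal size overlooks leftover food and confuses baseline waiting with delay per gram.

Starting from zero after a long pause, add each meal's grams to x, and across gaps reduce x to max(0, √x − k × gap/2)². Use one k, chosen to predict held-out wild-type intervals. Fit `interval ~ fullness * genotype + (1 | mouse)` within each lighting phase, then compare slopes and intervals at matched fullness.

Support in mice is only exploratory, so check prediction errors against the ratio's. Different emptying rates could also mimic different sensitivity.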